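Tracer injections are meant to identify cortical neurons that send axons to lower brain regions. In developing mice, small injections miss the earliest-born group. If every untraced neuron is assigned to the class that projects within the forebrain, the apparent order in which the classes are born can reverse.

Genetic marking can fail similarly. The mouse line TgHoxa3-Cre is described as labelling hindbrain segments five and six, but it omits the rear of six. Neurons born there stay unmarked, and their true origin may be rejected.

In each case, a hole in coverage is read as a biological identity.

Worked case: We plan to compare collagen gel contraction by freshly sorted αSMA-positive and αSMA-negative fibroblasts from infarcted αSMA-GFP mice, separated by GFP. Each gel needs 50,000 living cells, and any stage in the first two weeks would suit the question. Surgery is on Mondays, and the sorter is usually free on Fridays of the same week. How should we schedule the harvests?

The negative group is again whatever the label leaves behind, so any missed cells will lend it their properties. GFP corresponds to the tracer, and dark myofibroblasts to the untraced neurons. Friday is day 4, when the comparator gels would contain many myofibroblasts, tending to understate any difference in contraction.

The anatomical gaps call for a different label. This gap, probably a reporter lag, closes with time. On day 4, GFP is nearly 90% pure but finds only a fifth of αSMA-positive cells, so its absence cannot define a negative group. By day 10, purity and sensitivity both exceed 90%.

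Sorting on the intracellular protein would kill the cells, so book Thursday of the following week. Co-stain a day 10 pilot for GFP and αSMA, aiming for under 10% protein-positive cells in the dark gate, and use its yields to decide how many hearts each gel needs.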